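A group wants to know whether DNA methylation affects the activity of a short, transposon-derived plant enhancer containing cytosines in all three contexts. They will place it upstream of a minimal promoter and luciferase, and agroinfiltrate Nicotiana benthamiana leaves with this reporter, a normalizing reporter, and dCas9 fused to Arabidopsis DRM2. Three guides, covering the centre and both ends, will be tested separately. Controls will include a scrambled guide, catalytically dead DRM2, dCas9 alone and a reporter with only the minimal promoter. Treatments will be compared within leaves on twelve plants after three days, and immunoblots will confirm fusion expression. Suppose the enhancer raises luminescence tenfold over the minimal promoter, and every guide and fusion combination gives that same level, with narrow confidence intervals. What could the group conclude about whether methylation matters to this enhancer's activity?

A tenfold rise over the minimal promoter leaves plenty of room to see repression, and narrow intervals from comparisons within leaves make it unlikely that variable infiltration buried a large effect. Bound dCas9 could obstruct transcription factors, but then targeted dCas9 alone would differ from the scrambled guide. I accept that these treatments leave the reporter's output essentially unchanged.

Did they change its methylation, though? An immunoblot tells me only that the fusion was made. DRM2 normally works with other components of the RNA-directed methylation pathway, and tethering it does not guarantee activity. Three guides protect against one badly placed binding site, but all depend on the same enzyme. The reporter also arrives in many copies that can be transcribed while the fusion is still accumulating, so much of the luciferase could come from templates it has not touched.

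Nor can I assume that the control reporters stay unmethylated. The leaf has its own machinery for methylating incoming DNA, and a transposon-derived sequence is a plausible target. That machinery is just as active alongside dead DRM2 or a scrambled guide. The strong signal argues against complete silencing, but tenfold could be what remains of a much greater activity.

So the enhancer might be largely unmethylated in every patch, or similarly methylated in every patch, and either would give these flat results even if it were very sensitive to methylation. It might also have gained methylation and been unaffected. Nothing measured separates those cases, and more plants would not help. Bisulfite sequencing of the enhancer in targeted and control patches could, provided it covered all three contexts and excluded the plasmid still inside Agrobacterium.

I would conclude only that these fusions did not alter reporter activity within three days. I suspect that they added too little methylation, though that is a guess. Whether methylation matters remains open, and I would not call the enhancer insensitive until sequencing showed a substantial difference across most reporter copies.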